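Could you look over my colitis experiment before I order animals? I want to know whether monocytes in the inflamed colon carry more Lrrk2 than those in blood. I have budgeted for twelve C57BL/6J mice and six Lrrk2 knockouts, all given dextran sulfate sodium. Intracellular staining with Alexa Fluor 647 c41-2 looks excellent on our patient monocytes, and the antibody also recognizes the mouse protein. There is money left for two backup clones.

Put that spare money toward BAC transgenics that overexpress normal mouse Lrrk2 from its own promoter (JAX 012466), and make them your measurement group. Your patient samples are an easier target: in culture, human macrophages have around five times as much of the protein as mouse macrophages. Your C57BL/6J cells could therefore overlap the knockouts with any clone. The transgene brings macrophages to about the human level.

Keep the knockouts and add a few nontransgenic littermates. Before inducing colitis, surface-stain, fix and permeabilize splenocytes, then titrate c41-2 for the widest transgenic-to-knockout gap among live CD45-positive, CD11b-positive cells. If only transgenics separate, native protein is below your detection limit. If nothing separates, troubleshoot the stain.

Support for this approach is slim and comes from other tissues, so pilot digested colon too. Gate out Ly6G-positive neutrophils, subtract the matching knockout monocyte median from the transgenic median in each tissue, and compare colon with blood within each animal.

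Report the findings as overexpression, which could itself affect inflammation. For native amounts, immunoblot sorted monocytes.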